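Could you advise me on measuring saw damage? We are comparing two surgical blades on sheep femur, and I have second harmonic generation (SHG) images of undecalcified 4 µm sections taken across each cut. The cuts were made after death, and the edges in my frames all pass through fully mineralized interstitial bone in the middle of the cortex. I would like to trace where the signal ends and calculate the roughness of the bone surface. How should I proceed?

Tracing the signal edge is appropriate here. It becomes misleading at surfaces where lamellar bone was forming in life. There, a band of deep unmineralized osteoid can give brighter SHG than the mature bone beside it, so the signal extends beyond the mineral and you need a mineral map of the same section to find the boundary. Your edges were sawn after death through fully mineralized tissue. No osteoid could have been deposited on them, so the matrix edge is the bone edge.

Go ahead with your usual measurement. Keep the objective, pixel size and acquisition settings constant, and avoid saturation. Apply one thresholding rule to both blade groups, then inspect the outlines so that dim lamellae are not mistaken for notches. Exclude folds and sectioning tears.

For each trace, fit a straight baseline over the same sampling length and calculate roughness as the mean absolute distance from that line. Average the traces within each cut, and compare blades while accounting for which femur each cut came from.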